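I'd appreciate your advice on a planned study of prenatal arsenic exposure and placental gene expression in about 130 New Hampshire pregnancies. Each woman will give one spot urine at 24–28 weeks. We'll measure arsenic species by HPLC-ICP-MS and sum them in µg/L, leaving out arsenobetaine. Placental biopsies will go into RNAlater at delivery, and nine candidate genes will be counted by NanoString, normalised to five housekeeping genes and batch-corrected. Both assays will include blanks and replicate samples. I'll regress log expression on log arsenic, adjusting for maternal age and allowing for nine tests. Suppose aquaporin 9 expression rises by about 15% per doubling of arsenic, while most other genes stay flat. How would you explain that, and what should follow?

Urinary arsenic is best established as an exposure marker in adults with steady intake, often from heavily contaminated water. Using a spot concentration assumes that differences in intake show through differences in urine dilution. Pregnancy alters renal handling, and New Hampshire exposures are generally lower, but private wells and diet still provide a wide range. Sampling within one gestational window limits physiological variation, and excluding arsenobetaine removes the main seafood contribution.

Dilution can nevertheless shift a single reading severalfold. To create this association, however, hydration on one mid-pregnancy day would have to predict placental aquaporin 9 about three months later. If dilution were the whole explanation, its effect would have to be at least about 15% per doubling of urine concentration, while sparing most other genes. The name suggests a connection with water balance, but renal concentration depends chiefly on aquaporin 2. Dilution much more probably adds noise and flattens the slope.

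Expression normalisation, in turn, assumes samples of comparable cell composition, whereas placental biopsies contain variable amounts of blood and decidua. Aquaporin 9 is abundant in neutrophils, so this could add scatter. It would bias the slope only if composition tracked earlier arsenic exposure, and nothing given suggests that it does.

Provided it survives the planned correction, the result is best read as a real association between arsenic exposure and placental aquaporin 9 expression, amounting to roughly 50% over an eightfold exposure range. Aquaporin 9 conducts arsenite, so increased expression could increase placental uptake, although neither induction nor transport has been demonstrated. The study can proceed as planned, with specific gravity as an inexpensive refinement. Follow-up should localise the protein, relate it to placental or cord-blood arsenic, and test whether low-dose arsenite induces it in trophoblasts and whether knockdown reduces uptake.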